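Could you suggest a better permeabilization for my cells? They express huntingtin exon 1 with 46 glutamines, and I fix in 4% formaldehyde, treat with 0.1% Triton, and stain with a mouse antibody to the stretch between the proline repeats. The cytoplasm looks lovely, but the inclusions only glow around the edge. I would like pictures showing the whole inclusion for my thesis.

Change the antibody pairing before the detergent. Clones recognizing that stretch typically trace edges, even on inclusions that other antibodies can enter. Keep your protocol, with no retrieval, and include a second primary against the pure proline repeats, raised in another animal. Sample several such clones if possible. Overlay the two intensity traces through each inclusion. If the newcomer labels the middle, you have your picture, and the likely explanation is that edge and middle offer different epitopes. If none does, restricted entry remains possible, alongside hidden or lost epitopes.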